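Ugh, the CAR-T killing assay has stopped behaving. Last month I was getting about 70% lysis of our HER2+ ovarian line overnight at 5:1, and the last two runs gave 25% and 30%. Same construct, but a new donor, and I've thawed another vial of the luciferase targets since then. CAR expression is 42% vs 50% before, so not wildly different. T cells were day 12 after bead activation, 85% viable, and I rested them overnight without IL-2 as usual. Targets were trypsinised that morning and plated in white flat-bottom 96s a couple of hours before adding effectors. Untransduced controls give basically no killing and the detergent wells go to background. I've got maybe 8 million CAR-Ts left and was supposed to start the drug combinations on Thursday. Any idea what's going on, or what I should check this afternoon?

My best bet is the new donor. Potency can easily vary that much, especially by day 12, and 42% versus 50% CAR won't explain it. Next is the new target vial, which may have lower HER2 or still be recovering from thawing.

This afternoon, stain the targets for HER2, comparing your usual trypsin harvest with EDTA alone, and with the old culture if you have it. A negative subpopulation or uniformly low staining means thawing an earlier vial, while loss only with trypsin means plating the night before. Stain the T cells for CD4, CD8 and CAR too, since a CD4-heavy product kills more slowly. Send off a mycoplasma test as well.

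Tonight, run 10:1, 5:1, 2.5:1 and 1:1 in triplicate on 10,000 targets, with untransduced controls. That takes under 600,000 CAR-Ts per target line. Include the old donor and old targets if available, or another HER2-high line such as SKBR3. Poor killing of both lines implicates the T cells, while good killing of the reference implicates your vial.

Keep the remaining cells in IL-2, and go ahead on Thursday if some ratio gives 40 to 60% lysis, which leaves room to see drug effects in either direction. If none does, try a 48-hour readout, or postpone and make a fresh batch from the earlier donor, freezing aliquots around day nine.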